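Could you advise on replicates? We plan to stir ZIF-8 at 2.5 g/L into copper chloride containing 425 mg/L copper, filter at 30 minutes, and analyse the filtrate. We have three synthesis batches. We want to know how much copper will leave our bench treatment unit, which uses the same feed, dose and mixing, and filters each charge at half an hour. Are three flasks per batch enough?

You are taking one early reading on a solid that may change in solution. Such solids can give back what they first capture, so an early value can overstate what they finally hold. With ZIF-8 and copper, the plateau can lie 20–25% below the 30-minute uptake, probably through weak binding and framework collapse. Laboratories differ on this, so check it if you ever need an equilibrium capacity.

Later release, however, could only reach your treated water if the solid stayed in it. Your unit separates them at the same moment as your test, so the early value is the one you need.

Three flasks per batch is a sensible design. Filter at 30 minutes, average within each batch, and report the mean and spread across batches with the contact time.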